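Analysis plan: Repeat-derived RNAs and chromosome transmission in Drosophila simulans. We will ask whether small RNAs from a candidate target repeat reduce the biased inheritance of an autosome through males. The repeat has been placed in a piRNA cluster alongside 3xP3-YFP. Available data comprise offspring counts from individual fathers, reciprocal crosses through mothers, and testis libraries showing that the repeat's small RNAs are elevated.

The primary comparison will use the insertion after YFP has been excised. A strong promoter within a cluster may render its RNAs ineffective despite high read counts, so a null from the marked line will not be interpreted. This concern rests on narrow evidence, and retaining the marked line will let us check it here.

We will remove the marker with Cre or by editing, outcross the enzyme source, and verify the remaining insert by PCR. Parental, marked, excised and marker-free empty alleles will share one background. Each will be sequenced for repeat and host cluster small RNAs.

The outcome, for at least ten fathers per genotype, is D/(D + wN). D and N count driver and non-driver offspring, and w is their ratio from heterozygous mothers.

We will seek corroboration by raising the endogenous repeat's RNAs. Kipferl knockout will qualify only if replicated testis libraries from the assayed genotype show that increase, and never as sole evidence.

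A corroborated effect confined to the excised allele will be reported as probable masking. A persistent null despite elevated RNAs will apply only to that dose and haplotype.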